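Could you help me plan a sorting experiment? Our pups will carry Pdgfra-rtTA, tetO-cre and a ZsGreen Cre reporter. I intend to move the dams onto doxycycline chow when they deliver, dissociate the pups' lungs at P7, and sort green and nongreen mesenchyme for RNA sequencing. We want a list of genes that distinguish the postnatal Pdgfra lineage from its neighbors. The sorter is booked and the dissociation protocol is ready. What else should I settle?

Change the induction first. Milk probably delivers too little doxycycline, so chow alone could leave many lineage cells in your nongreen fraction and blur the comparison. Inject every pup once intraperitoneally at P0 with 100 mg/kg doxycycline, which is 10 µL per gram of a 10 mg/mL solution in sterile saline. Then keep the dams on 625 mg/kg chow through P7. The gain has not been well quantified, so before sequencing, stain lungs from one litter and see what fraction of PDGFRα-positive cells are green.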